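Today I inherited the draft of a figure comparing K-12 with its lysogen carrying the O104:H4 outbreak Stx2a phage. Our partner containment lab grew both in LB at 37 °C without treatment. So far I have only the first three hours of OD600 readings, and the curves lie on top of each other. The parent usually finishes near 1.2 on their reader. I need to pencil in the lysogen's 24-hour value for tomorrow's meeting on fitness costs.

I'll pencil in 0.12 to 0.36, or 10-30% of the parent. Matching early growth doesn't guarantee matching yield, because this lysogen can crash soon after entering stationary phase, apparently from unprovoked prophage induction. That estimate has thin support and wouldn't carry over to 933W, which can show no detectable uninduced release.

Before discussing metabolism, I'll request the complete curve and calculate 1 − final/peak. I'll also ask for qPCR phage-to-chromosome ratios, dividing final whole culture by exponential starter in every medium used. A steep rise alongside falling OD would support lysis.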